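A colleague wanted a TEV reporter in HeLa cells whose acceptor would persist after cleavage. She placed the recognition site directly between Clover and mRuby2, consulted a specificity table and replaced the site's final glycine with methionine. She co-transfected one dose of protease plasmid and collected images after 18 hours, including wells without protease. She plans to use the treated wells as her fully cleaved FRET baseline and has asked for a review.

The customary approach is to trust the table and treat overnight expression as a complete digest, but neither assumption is safe inside cells. With folded mRuby2 so close, even a glycine site may remain more than half intact. Methionine at P1′ can then leave FRET almost at the control level, so her baseline may represent uncut reporter.

She should correct single-cell efficiencies for bleed-through and direct acceptor excitation, then divide treated by untreated values to get R. Only about 1 − R has been cleaved. Wide scatter and a continuing decline across protease doses would indicate an unfinished reaction.

The main repair is to reinstate glycine and separate the site from mRuby2 with a charged, FLAG-containing spacer of roughly ten residues. This can bring cleavage close to completion while sparing the acceptor. Experience is limited to a few related reporters, so she should compare her designs at an equal, subsaturating dose. An acceptable one gives consistently near-zero R with modest protease and a calibrated donor-to-acceptor ratio around one.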